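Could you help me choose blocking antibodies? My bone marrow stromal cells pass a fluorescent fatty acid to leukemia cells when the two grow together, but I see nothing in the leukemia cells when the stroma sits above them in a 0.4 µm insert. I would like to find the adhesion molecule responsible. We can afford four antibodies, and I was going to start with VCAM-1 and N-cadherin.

Hold the order, because contact may be unnecessary. Your insert could be retaining large vesicles or lipid droplets. Repeat it beside unfiltered conditioned medium at matched cell ratios. Collect 24-hour medium from labeled, washed stroma, spin at 300 × g for five minutes, and keep any floating fat. Confirm that no cells remain, apply it fresh, and image at 6 and 24 hours. Uptake above a final-wash control shows transfer without adhesion. Evidence for the size explanation is limited, so test a 0.4 µm filtered portion too. Revisit antibodies if only direct co-culture works.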